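Simulated digestion is meant to show how much drug an oily formulation keeps dispersed in gut fluid. With some formulations, the amount plunges minutes after enzyme is added, possibly because digestion products briefly overload the fluid. It then partly recovers, so the last sample understates the plunge.

Insect rearers meet something similar when comparing feeds. Moist feed heats itself, probably through microbes and larval growth, and each feed has its own schedule. Boxes that differ greatly in temperature midway can read alike at harvest.

The mechanisms are unrelated, but in both cases a large difference shrinks before anyone measures it. We ask users to read requests like this one with that in mind.

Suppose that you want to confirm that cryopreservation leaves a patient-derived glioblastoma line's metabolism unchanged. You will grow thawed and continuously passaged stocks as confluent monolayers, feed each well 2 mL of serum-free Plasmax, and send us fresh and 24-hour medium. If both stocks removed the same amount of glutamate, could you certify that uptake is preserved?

Your stocks, like the feed boxes, would be compared only after they had had time to converge. These cells can clear the roughly 100 µM glutamate supplied within about three hours, leaving some 21 hours near zero. Unlike the drug, it isn't expected to rebound. A thawed stock working at half speed would still finish long before collection, so you could certify an altered stock merely because both received equal supplies.

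Not every lab sees such fast clearance, so please check yours. Send medium from 0, 0.5, 1, 2, 3, 6 and 24 hours, with matching cell-free wells. Compare the stocks on their early, straight declines, corrected for cell-free changes and normalised to protein, using several points well above our detection limit.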